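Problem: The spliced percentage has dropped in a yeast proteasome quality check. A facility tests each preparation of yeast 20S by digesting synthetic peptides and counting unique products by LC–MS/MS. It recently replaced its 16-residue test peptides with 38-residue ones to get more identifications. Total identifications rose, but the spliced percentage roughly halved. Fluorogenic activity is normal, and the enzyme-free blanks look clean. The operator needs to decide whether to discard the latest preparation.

Keep the preparation until you have scored end-containing and internal products separately. Longer substrates offer more splice pairings, yet usually give a lower spliced share, because they add interior without adding ends. Expect about half of end-containing products to be spliced, but only about an eighth of internal ones.

First clean the old and new lists, ideally from two-hour digests. Subtract the blanks, search each undigested peptide lot for deletions and other synthesis faults, and remove products sharing those junctions. Blanks miss these mimics because the enzyme must release them. Verify any product used as a release marker with independently synthesized substrate.

Next, call a product terminal if any part includes the substrate's first or last residue, and flag uncertain mappings. Write the overall share as wT + (1 − w)I, where w is the terminal fraction and T and I are the spliced fractions of terminal and internal products.

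A lower w with steady T and I points to the substrate change. The guide values are tentative and may differ in yeast, so check by running the old peptides with the new preparation.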